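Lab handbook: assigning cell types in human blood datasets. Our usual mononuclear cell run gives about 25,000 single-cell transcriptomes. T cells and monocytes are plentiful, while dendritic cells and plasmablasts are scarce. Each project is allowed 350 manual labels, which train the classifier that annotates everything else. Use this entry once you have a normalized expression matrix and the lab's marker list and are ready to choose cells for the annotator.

1. Run doublet removal first. Cleaning gets its own step so that nobody needs an uncertainty cutoff to do it.

2. Pick and label about 20 seed cells. Rotate through the expected types, each time taking the remaining cell with the highest average marker expression. Random seeds tend to miss scarce types.

3. Train a random forest on roughly 20 principal components. It usually nominates more useful cells than logistic regression does.

4. Compute H = −Σ p log₂ p from every unlabeled cell's class probabilities, and label the ten with the largest entropy. This is the step to protect. Do not slide down to around the 75th percentile to get cleaner cells. After doublet filtering, expect the top of the ranking to beat random picks and that band to lose to them. Possibly the band sacrifices both difficult cells and variety, though this explanation is untested. Lowest maximum probability is an acceptable alternative, but its 25th percentile is the same trap.

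5. Inspect each batch and reject suspect cells singly, such as one carrying full T cell and monocyte programs. This keeps real but difficult cells available.

6. Retrain and repeat steps 4 and 5 until you reach 350 labels, because each batch changes what the model finds hard.

7. Log the types selected. A missing dendritic subset could be confidently called monocytes and never come up.

8. Where reference labels exist, check against equally many random labels, using held-out balanced accuracy across about ten train-test splits. The size of the advantage is uncertain. Any softer rule, including the 95th percentile, must pass this check before use.

Support for this procedure rests on cleaned data with existing annotations in place of a live annotator. It may not carry over to doublet-heavy runs or shaky labeling, and it does not address sampling from all cells above a threshold.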